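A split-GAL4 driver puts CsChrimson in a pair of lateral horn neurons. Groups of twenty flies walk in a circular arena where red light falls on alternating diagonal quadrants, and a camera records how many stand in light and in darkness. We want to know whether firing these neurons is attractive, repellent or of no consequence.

Calling an even split "neutral" could miss real avoidance. Write the index, (lit − dark) / total, as PI = b + e, where b is baseline light preference and e is the activation effect. Zero then implies only e = −b.

Empty split-GAL4 flies carrying CsChrimson can favour red light even when conventional empty GAL4 flies don't. The evidence is narrow, so measure b yourself: interleave matched empty split-GAL4 groups with identical effector, rearing, retinal and illumination. Then estimate e as mean experimental PI − mean control PI. A reliably negative difference indicates relative avoidance.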